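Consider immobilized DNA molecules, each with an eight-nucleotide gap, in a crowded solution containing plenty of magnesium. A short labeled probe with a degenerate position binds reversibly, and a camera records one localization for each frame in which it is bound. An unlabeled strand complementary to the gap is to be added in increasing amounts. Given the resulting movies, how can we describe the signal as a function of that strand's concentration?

An event lasting τ spans about τ/Δt frames of length Δt. With n sites, each producing f events per second over a recording of length T, the localization count at competitor concentration c is

L(c) ≈ nT f(c)τ(c)/Δt.

Counts therefore fix only the product fτ. The usual blocking model separates the factors by assuming τ(c) = τ(0). Yet excess matched competitor can markedly shorten measured dwells in this setting without a designed toehold, and the model then overestimates them. Because evidence is limited and results differ between labs, τ(c) must be measured in your system.

Titrate matched and single-mismatch competitors separately in your actual buffer, including zero and the working concentration. Obtain f by counting events and τ by fitting durations. For two exponential components with event fractions a₁ and a₂, averaging over events gives

τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

The count equation also assumes that events are detected and n is constant. Check the first with shorter exposures and the second with a final competitor-free recording.

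Where τ stays flat as L falls, use the blocking model. Where it declines, use the measured τ(c).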